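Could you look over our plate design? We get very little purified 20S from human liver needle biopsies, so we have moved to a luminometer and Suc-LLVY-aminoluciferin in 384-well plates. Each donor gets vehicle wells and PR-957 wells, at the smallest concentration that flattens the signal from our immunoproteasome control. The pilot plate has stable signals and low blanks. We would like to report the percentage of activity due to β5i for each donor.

The light in each well reflects summed cleavage by four kinds of particle: standard proteasome, immunoproteasome, the double intermediate β1i–β2–β5i and the single intermediate β1–β2–β5i. Intermediates make up roughly a third to a half of liver proteasomes. The single intermediate needs more PR-957 than the other β5i forms, so your dose can leave it partly active, and you would count its light as β5. Changing the detector does not change this.

1. Obtain all four subtypes, giving priority to the single intermediate. You can purify it from standard-proteasome cells strongly overexpressing β5i. Confirm by immunoblot or mass spectrometry that β5 is fully replaced.
2. Titrate the references and a biopsy pool from 10 nM to 10 µM, matching enzyme concentration and pre-incubation. Check that steady luminescence is proportional to enzyme input. After subtracting blanks, calculate I = 1 − treated signal/vehicle signal.
3. Select the dose that fully blocks the single intermediate while sparing standard proteasome. This choice matters most. Treat 1 µM for 30 minutes at 37°C as a candidate, and follow your curves. If there is no clean window, take the widest gap between those two curves.
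4. Run each donor at that dose. Assuming additive activities, calculate f = (I_sample − I_standard)/(I_reference − I_standard). The immunoproteasome reference gives the lower estimate, and the single intermediate gives the upper.
5. If you cannot obtain the single intermediate, use the highest dose sparing standard proteasome and report a lower bound. A signal that keeps falling after immunoproteasome is blocked, but before standard proteasome responds, suggests intermediates.
6. Immunodeplete β5i from the pool and see whether the resistant signal falls. Until then, describe it as potentially coming from both standard proteasomes and incompletely inhibited single intermediates.

Report shares of activity, which need not equal shares of particles. The sensitivity difference rests on limited work with engineered human cells, so confirm it on your own plates.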